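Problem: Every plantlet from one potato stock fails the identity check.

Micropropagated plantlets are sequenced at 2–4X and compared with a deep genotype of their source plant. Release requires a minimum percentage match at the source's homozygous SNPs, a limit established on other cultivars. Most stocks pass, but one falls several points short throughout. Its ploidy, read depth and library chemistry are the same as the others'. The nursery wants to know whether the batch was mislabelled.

Sequence the source plant's own DNA as though it were a plantlet. Prepare one to three independent libraries with the same kit and depth, and do likewise for the other source plants. Background mismatch can depend on genotype, so a limit from other cultivars may reject true clones despite identical handling. Downsampled deep reads cannot substitute, because they omit variation between libraries.

Score each replicate as 100 times the matching homozygous sites divided by the homozygous sites compared, using the plantlets' filters. Plot the scores by source before pooling anything.

If this source's replicates score as low as its plantlets, the shortfall is no evidence of a mix-up. Model that stock separately, placing its cutoff at the fifth percentile of its controls. About 5% of true clones will still fail, and a cutoff from so few libraries is provisional.

If its replicates score with the other cultivars, keep the shared limit and investigate the labels.

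How often potato behaves this way is uncertain, so hold the batch unclassified until the replicates are back.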